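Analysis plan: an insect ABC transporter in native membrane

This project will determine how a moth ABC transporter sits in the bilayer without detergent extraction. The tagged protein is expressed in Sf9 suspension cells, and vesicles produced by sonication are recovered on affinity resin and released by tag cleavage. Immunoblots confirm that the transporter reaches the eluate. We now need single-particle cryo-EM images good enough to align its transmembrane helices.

The usual course would be to concentrate the washed, released vesicles and freeze them, but this can give too little signal over background for alignment. Free proteins, protease and small fragments are the probable cause, and a centrifugal filter enriches any that exceed its cutoff. We will therefore freeze the void peak from a size-exclusion column. The vesicles need not be resolved from one another, because the purpose is to leave behind whatever enters the beads.

Preparation will take place at 4 °C in 50 mM HEPES pH 7.4, 300 mM KCl.

1. We will sonicate 20–25 g of cells, centrifuge for 15 minutes at 12,000g, and pass the supernatant through a 0.8 µm filter and 10 ml of Q-Sepharose.
2. The flowthrough will be bound to affinity resin with 0.5 mM fluorinated fos-choline-8, washed extensively and released with protease.
3. The eluate will be reduced to 0.5 ml in a 100 kDa regenerated-cellulose filter and spun for 2 minutes at 10,000g. An aliquot will be reserved.
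4. The remainder will run on a Superose 6 Increase 10/300 in elution buffer. We will pool the void, expected at 8.5–9 ml, and examine later fractions for very small vesicles if recovery is low.
5. The pool will be brought to about 30 µl in a 0.5 ml, 100 kDa filter, held on ice and used at once.
6. R1.2/1.3 holey carbon grids, with and without ultrathin carbon, will be glow-discharged for 30 seconds at 15 mA. Each will receive 2.5 µl at 4 °C and 100% humidity, followed by a 5-second wait, a 2–5-second blot and plunging into liquid ethane.

These are starting settings, and support for the benefit is qualitative and may not extend to this transporter. We will compare contrast, distribution and two-dimensional classes against the reserved aliquot, matching vesicle concentration and ice thickness. The column stays unless that aliquot performs equally well.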